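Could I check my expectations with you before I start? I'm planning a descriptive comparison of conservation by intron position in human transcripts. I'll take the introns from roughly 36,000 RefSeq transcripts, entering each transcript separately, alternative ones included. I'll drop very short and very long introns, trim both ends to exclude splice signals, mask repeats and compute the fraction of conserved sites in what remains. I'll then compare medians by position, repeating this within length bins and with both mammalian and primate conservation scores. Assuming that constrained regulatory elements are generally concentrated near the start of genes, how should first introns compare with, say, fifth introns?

Once you've trimmed splice signals and masked repeats, the conserved fraction mostly reflects how densely constrained elements occupy the remaining sequence. First introns lie nearest the transcription start, so on your assumption they should pick up more of those elements.

I do wonder about entering every transcript, since shared introns get counted repeatedly. But 36,000 transcripts across roughly 20,000 genes is only about two per gene, and isoform-rich genes add weight to both positions. To create or reverse the trend, those genes would need to dominate the set and have a quite different positional pattern. A few heavily annotated genes will barely move medians based on thousands of introns. Duplicates would make p-values too optimistic, but your comparison is descriptive, so I'm comfortable with it.

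I'd expect first introns to have a higher median conserved fraction than fifth introns, with the steepest drop early and a flatter profile afterwards. The ordering should generally persist within length bins and with both scores, although the primate scores discriminate constraint less sharply because those species have had less time to diverge.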